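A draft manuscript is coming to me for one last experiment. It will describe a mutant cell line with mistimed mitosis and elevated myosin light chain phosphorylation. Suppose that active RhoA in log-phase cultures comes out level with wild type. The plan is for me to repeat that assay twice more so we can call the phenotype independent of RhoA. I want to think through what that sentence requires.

More log-phase repeats would only sharpen a measurement that cannot support the sentence. Rac1-null collecting duct cells cultured from mouse kidney would pass the same test: their asynchronous RhoA activity is normal despite high phospho-myosin. Arrest them in G2 with RO-3306, though, and they have more active RhoA than controls. Whether our line shares this behavior is an open question, and it is the one my repeats should address.

I can fit each repeat into three days, treating mutant and wild type side by side.

On Monday at 14:00, I will add 2 mM thymidine to the G1/S dishes. On Tuesday at 08:00, after 18 hours, I will wash it away. At 17:00, after 9 hours of release, I will put it back for the second 18-hour block.

On Tuesday at 15:00, I will add 2 µM RO-3306 to separate dishes for a 20-hour G2 arrest. A third set will remain asynchronous.

On Wednesday at 11:00, I will harvest everything, starting with the G2 dishes and taking them directly from drug into cold lysis. This matters especially for a timing mutant, since even a short release could put the two genotypes in different phases.

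I will also collect duplicate wells for DNA content, cyclin B1 and phospho-histone H3. A difference in RhoA is interpretable only if G2 enrichment is equal and the mitotic marker is no higher in the mutant.

Then I will assay equal amounts of protein and calculate a mutant-to-wild-type ratio for each of the three conditions.

A raised G2 ratio would go into the paper as an increase in drug-arrested cells. Three ratios near one would go in as no detectable increase under those conditions. For now, I will strike the sentence and book the incubator space.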